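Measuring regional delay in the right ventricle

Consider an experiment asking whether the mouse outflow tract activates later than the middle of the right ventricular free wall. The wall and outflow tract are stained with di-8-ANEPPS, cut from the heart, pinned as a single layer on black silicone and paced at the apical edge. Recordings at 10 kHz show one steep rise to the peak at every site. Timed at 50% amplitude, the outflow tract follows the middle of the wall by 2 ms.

The 50% times can be used as they stand. That criterion becomes misleading when one optical signal combines tissues that activate at different moments. In an intact mouse heart paced from the left ventricle, light from the septum probably passes through the thin right wall and adds a slow second phase to the upstroke. The extra amplitude postpones the halfway point and can imitate a small conduction delay.

Here the wall lies alone on silicone, with no septum beneath it. The recordings are also fast enough to reveal a second phase, and they show a single rise throughout. Retiming by the derivative is therefore unnecessary.

Follow the standard procedure. At each site, measure the baseline and peak, set the threshold to their mean, and interpolate between the two samples on either side of it. Average these times within each region over several beats, then subtract the mid-wall mean from the outflow tract mean. Report the 2 ms as a difference in activation time, together with its variability and each region's distance from the pacing electrode.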